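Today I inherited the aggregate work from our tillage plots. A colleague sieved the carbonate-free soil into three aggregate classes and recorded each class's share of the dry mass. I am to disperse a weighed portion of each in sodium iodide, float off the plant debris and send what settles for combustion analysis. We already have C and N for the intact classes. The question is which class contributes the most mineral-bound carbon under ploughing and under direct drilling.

My instinct is to rinse the pellets clean, but they will be loaded with sodium. Once the salt concentration falls, organic matter can move into the water I pour away. Three rinses could cost something like a tenth of the carbon, and richer classes may lose more, so even identical handling could change my ranking.

I will therefore aspirate and dry them unwashed at 50 °C, along with any transfer water. First I need a reagent blank showing no C or N, and the analyst's agreement on halogen trapping. I will weigh each dried pellet with its iodide, grind all of it and keep it in a desiccator.

Each contribution to whole-soil carbon is measured C × salt-inclusive pellet mass / dry aggregate mass used × that class's share of the soil. The salt lowers the first term exactly as it raises the second.

I will check summed fractions against the intact classes, and treat nitrogen cautiously because iodide separations often recover it poorly. I don't know the washing loss for individual classes, but rinsing spare duplicates would show it.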